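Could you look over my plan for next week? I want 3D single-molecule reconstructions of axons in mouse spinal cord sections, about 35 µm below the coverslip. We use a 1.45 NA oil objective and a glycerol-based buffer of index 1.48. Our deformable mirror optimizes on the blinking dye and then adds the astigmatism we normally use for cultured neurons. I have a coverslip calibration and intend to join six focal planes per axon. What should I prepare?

Prepare a stronger astigmatism setting. At 35 µm, even your small mismatch leaves higher-order spherical aberration after optimization. It suppresses ellipticity, so your usual setting risks flattened planes that will not join. A new calibration would leave the sensitivity just as poor.

Simulate your point spread function at each imaging depth, refocus, and subtract only the modes you correct. Try increasing amplitudes, fitting the spots with your own software, until width difference against z matches your coverslip curve. Apply that amplitude after optimization, and confirm that overlapping planes agree before recording at length.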